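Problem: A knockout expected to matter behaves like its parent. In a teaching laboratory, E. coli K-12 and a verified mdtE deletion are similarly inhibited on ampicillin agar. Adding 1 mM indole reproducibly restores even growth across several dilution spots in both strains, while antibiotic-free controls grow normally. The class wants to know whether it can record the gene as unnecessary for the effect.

The deletion is protected at the standard indole dose, which settles the question. Extra concentrations are needed when a mutant appears unprotected, because a mutation can move the effective dose higher or lower and mimic a complete loss. Nothing has been lost from view here, so score the existing plates as usual. For each strain, divide counts on ampicillin by the matching antibiotic-free counts, and compare those fractions with and without indole. Record that mdtE is not required under these conditions. No indole titration is needed for that conclusion.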